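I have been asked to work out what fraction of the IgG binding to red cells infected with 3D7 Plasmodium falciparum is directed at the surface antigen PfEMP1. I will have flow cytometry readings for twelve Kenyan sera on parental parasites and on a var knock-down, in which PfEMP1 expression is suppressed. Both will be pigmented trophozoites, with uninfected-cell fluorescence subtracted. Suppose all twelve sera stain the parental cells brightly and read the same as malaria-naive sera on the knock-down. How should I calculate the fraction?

The calculation treats whatever binds the knock-down as antibody to other antigens, so I should think about when that goes wrong. In 3D7 and E8B, with sera from exposed Kenyans and Papua New Guineans, a var knock-down retains about twice as much IgG binding as parasites lacking SBP1, a protein that carries PfEMP1 toward the surface. Some PfEMP1 probably survives the knock-down. When there is residual binding, it therefore pays to add a matched SBP1 knockout, or mildly trypsinized knock-down cells in 3D7, and give both estimates if they differ.

Here, though, the immune sera read at the naive level on the knock-down. Once I subtract the naive mean, no residual signal remains to be assigned to anything. A second baseline could not remove any more specific binding, whatever explains the difference between the two kinds of line.

I will subtract each line's naive mean, call the parental signal P and the knock-down signal K, and calculate (P − K)/P. With K near zero, I will report that essentially all detectable binding depends on PfEMP1 expression, using the knock-down alone.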